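Whatever you attach to a protein takes part in its encounters, and can make a defect appear, deepen or vanish.

Take the A2A adenosine receptor. Hang a bulky purification tag on its inner tail and it binds antagonist normally, yet needs far more agonist to signal. The tag probably gets in the way of its G protein.

Or take yeast surviving on one weakened kinase, dbf2-2. Add a tag meant to destroy the kinase on command, and the cells die before any command is given, probably because tag and mutation together leave too little activity. Each time, we could credit the protein with behaviour that belongs to the fusion.

Now try this one.

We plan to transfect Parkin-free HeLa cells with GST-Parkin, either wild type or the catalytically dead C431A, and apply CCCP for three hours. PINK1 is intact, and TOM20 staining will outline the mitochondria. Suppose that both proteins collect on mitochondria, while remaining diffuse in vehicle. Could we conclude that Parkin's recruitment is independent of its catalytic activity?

Notice that one fusion is speaking for the native protein, and that it also carries a mutation. Such changes needn't act independently. C431A corresponds to the weakened kinase, and GST to its tag. Wild type reassures us no more than antagonist binding did.

The direction is something you have to know: this tag hides a defect. Active Parkin lays down ubiquitin that PINK1 phosphorylates, attracting more Parkin. The dead enzyme cannot, and with GFP or HA it stays largely cytosolic. But GST is a dimer, and restores accumulation, probably by letting the few phospho-ubiquitins hold Parkin in pairs. Such clustering is useful for catching transient E2 partners, but it would give us the wrong conclusion.

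So moving the tag won't do. Repeat both genotypes with HA beside GST, and judge the need for catalysis from HA. Then add the phospho-ubiquitin-binding mutation A320R to GST-C431A, which should erase its recruitment.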